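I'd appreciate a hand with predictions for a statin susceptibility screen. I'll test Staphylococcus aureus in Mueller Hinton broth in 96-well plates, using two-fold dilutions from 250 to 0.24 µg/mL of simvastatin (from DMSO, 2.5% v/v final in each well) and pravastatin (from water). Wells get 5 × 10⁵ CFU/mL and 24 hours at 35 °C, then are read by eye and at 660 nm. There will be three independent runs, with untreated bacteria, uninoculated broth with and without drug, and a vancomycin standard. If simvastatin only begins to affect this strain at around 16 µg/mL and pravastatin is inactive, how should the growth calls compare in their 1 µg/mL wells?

The nominal 1 µg/mL well is the eighth two-fold dilution from 250 µg/mL, or about 0.98 µg/mL. That is four dilutions, or sixteen-fold, below the concentration at which simvastatin begins to affect this strain. Pravastatin is inactive by assumption, so neither drug should restrict growth there.

The remaining difference is the solvent. The simvastatin well contains 2.5% DMSO, however dilute the drug, while the pravastatin well contains none, so inhibition by DMSO could be mistaken for simvastatin activity. To change a growth call, however, the solvent would have to keep the well essentially clear for 24 hours. An inoculum of 5 × 10⁵ CFU/mL needs roughly six to eight doublings to become plainly turbid, which takes S. aureus only several hours in this broth. Even a halved growth rate would leave ample time. S. aureus generally grows well in 2.5% DMSO, and complete suppression usually requires several times that concentration. A modest reduction in growth rate or final density is plausible, but a clear well is very unlikely.

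A drug-free well containing 2.5% DMSO would be the proper reference if the 660 nm readings are converted to percentage inhibition. The planned series also offers an internal check, because a solvent effect would appear as a constant offset from untreated bacteria across the lowest simvastatin concentrations.

Both 1 µg/mL wells should therefore be called positive for growth, with obvious turbidity or a cell deposit and blank-corrected absorbance near that of the untreated control. The simvastatin well may read slightly lower, but the calls should be the same. The two drugs should diverge only at around 16 µg/mL and above.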